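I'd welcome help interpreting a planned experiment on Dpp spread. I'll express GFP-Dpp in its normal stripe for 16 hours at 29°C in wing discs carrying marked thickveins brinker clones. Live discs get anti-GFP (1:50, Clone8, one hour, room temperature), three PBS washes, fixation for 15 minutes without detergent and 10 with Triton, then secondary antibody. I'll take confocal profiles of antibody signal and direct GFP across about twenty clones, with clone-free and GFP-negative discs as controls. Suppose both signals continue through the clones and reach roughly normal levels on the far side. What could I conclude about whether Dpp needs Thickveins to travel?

It helps to start with what each signal reports. Direct GFP shows fluorescent ligand inside and outside cells. The antibody labels ligand accessible during the live incubation, but cells still endocytose at room temperature, and Triton lets the secondary reach internalized complexes. Your antibody profile therefore isn't strictly extracellular. That limits claims about the route, although ligand in either compartment still had to get there.

Could the hour in antibody itself redistribute Dpp or favour one pool? To mislead you, it would have to fill in a depleted region and restore roughly normal levels behind it, in both channels. Antibody binding is more likely to slow or trap ligand than to carry it across a barrier, and selective labelling cannot create direct GFP fluorescence. I think this is unlikely to explain your result. Since both channels come from incubated tissue, a few immediately fixed discs would be a simple check.

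Now consider what you would see if Thickveins were needed for transport. GFP-Dpp made after the clones had lost their receptor would stall near their source-facing edges, leaving dark interiors and a shadow behind. Spread around a narrow clone could fill that shadow, but would not explain continuous signal through the interior of one several cells wide. Your broad clones outside the source, viewed in the plane of the mutant epithelium, are thus the most telling, with GFP-negative discs showing that the signal exceeds background.

You could reasonably conclude that GFP-Dpp does not need Thickveins in the cells it crosses, which argues against obligatory Thickveins-mediated transcytosis. The result fits extracellular diffusion, but does not prove that route or exclude roles for glypicans or other receptors. Thickveins could still influence uptake and gradient range. To claim specifically that the ligand is extracellular, repeat the antibody incubation on ice and omit detergent.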